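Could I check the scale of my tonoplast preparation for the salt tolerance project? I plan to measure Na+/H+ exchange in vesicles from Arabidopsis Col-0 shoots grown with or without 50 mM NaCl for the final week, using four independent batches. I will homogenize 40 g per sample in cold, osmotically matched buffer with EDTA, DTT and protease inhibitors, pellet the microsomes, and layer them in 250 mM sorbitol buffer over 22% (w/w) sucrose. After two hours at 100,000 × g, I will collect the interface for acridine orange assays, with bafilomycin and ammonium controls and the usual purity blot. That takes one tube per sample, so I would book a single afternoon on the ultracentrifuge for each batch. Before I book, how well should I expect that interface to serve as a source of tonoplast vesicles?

Your 22% sucrose cushion has a density of about 1.09 grams per millilitre, so the question is which membranes are light enough to stay above it. Plasma membrane, mitochondria and thylakoids are considerably denser and should pass through, which deals with the main worry in a green shoot preparation. Tonoplast is among the lightest membranes, and sealed vesicles holding your dilute buffer have extra buoyancy. Some denser tonoplast will probably enter the cushion, so I would expect good enrichment with incomplete recovery.

That loss need not trouble you at this scale. Forty grams of shoots should give microsomal protein in the tens of milligrams. If only one or two percent stays at the interface, you would have a few hundred micrograms, while an acridine orange trace generally needs a few tens. Those are rough planning figures, but they suggest enough for replicate measurements and your controls, though perhaps not for a long concentration series.

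Some Golgi, endosomal and light ER membrane will probably come along, so you should call the fraction tonoplast-enriched. Your blot is there to show how much, and whether salt treatment changes the mixture. The most misleading contaminant would be plasma membrane, because it has its own sodium/proton exchanger, but its density works against it, and bafilomycin sensitivity will show whether the gradient comes from the V-type pump. Leaky vesicles would not fool you either, since they would fail to build a quench that ammonium reverses.

I also would not expect a week at 50 mM NaCl to defeat the separation. It is a moderate treatment, the salt carried in the tissue is diluted and largely discarded when you pellet the microsomes, and you are starting with equal masses of shoots.

I am reasonably confident that the interface will serve you well, and surer of the enrichment than of the exact yield. With the homogenizing done beforehand, the pelleting and the two-hour spin should fit the slot. Go ahead with one tube per sample and book one afternoon for each batch.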